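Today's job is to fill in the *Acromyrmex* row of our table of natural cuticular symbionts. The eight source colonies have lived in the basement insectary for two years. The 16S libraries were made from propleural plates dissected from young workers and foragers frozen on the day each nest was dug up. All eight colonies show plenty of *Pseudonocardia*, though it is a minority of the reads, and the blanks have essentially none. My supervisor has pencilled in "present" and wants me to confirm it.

I should enter "present" and move on. Eight colonies agree, the signal is well clear of the blanks, and a minority share of reads is normal for a wild carrier.

The two years in the basement did make me pause. Fungus-farming ants kept indoors can pick up cuticular Actinobacteria, even *Pseudonocardia*, that they do not carry in nature, and neither high counts nor clean blanks would expose that. But it can only affect workers that have spent time in captivity. Ours were frozen on the day of digging, so whatever later happened to their nestmates cannot have reached these libraries. I do not even need to lean on the tendency of *Acromyrmex* to keep its native strains.

Location is settled too. An extract of whole ants could have been reporting a closely related gut population, whereas this DNA came from dissected plates.

No further sampling is needed. I will record the collection locality, tissue, preservation date and colony count beside the entry, and tell my supervisor that the pencilled score stands.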